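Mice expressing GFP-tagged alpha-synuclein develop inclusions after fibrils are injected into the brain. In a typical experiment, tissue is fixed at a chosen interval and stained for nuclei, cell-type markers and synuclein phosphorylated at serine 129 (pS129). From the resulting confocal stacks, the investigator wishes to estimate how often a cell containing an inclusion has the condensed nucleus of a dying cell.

Start with N cells containing inclusions. Aggregation concentrates GFP in them, but a fraction q lacks pS129. Let a and b be the pyknosis rates of negative and positive cells. There are then Nqa + N(1 − q)b pyknotic cells, giving

P = qa + (1 − q)b.

Selecting on pS129 yields b, which falls short by q(a − b). Negatives are uncommon but often pyknotic, so the shortfall can exceed b itself. That link is only qualitatively established, so estimate each term in your tissue.

It follows that selection must ignore pS129. Identify intense, compact or flame-shaped GFP using thresholds from unseeded transgenics, and assign it to nuclei in three dimensions. Only then score pyknosis, pS129 and cell type, keeping unmarked cells. Check negatives with anti-GFP, ubiquitin and TUNEL staining, and calculate P per mouse.

N itself depends on survival, since cells accumulate according to how long they last. Astrocytic hosts can persist for months and neuronal hosts for roughly a week. Late samples can therefore be mostly astrocytic, so also report P separately for GFAP-, NeuN- and Iba1-labeled cells.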